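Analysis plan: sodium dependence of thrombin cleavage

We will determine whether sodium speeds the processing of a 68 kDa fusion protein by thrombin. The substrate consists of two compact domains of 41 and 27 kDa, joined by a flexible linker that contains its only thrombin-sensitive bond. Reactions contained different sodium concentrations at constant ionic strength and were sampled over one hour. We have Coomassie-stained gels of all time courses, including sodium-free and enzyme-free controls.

Loss of the starting band underestimates cleavage when a protease trims a short terminal peptide and the remainder runs with intact protein. Such cases need a dye at the trimmed tip. Here, every cut yields 41 and 27 kDa pieces that separate clearly from 68 kDa, so ordinary densitometry of the existing gels is appropriate.

We will normalize the intact band to time zero, fit F(t) = P + (1 − P)exp(−kt), with plateau P and rate constant k, and compare initial rates, k(1 − P), against both controls. Both products should rise as substrate falls.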